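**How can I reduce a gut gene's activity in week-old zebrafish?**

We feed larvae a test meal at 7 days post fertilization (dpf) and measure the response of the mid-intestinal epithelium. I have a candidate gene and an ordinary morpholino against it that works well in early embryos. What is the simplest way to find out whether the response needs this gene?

**Best answer**

Most people would inject eggs, but that oligo has largely worn off by 7 dpf. Instead, soak 6 dpf larvae in 20 µM morpholino in fish water for 24 hours, and keep it present throughout the meal challenge. Give siblings a matched control oligo.

You need neither gavage nor a carrier. Specialized mid-intestinal enterocytes take up luminal fluid by pinocytosis, and enough oligo escapes endosomal trapping to work. Expect useful but partial knockdown, confined to those cells. Evidence covers few targets, so measure your own knockdown in that segment.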